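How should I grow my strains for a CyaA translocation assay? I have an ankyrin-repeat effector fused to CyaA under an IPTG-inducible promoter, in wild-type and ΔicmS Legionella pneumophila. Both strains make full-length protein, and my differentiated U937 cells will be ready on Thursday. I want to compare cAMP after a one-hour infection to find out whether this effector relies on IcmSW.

Most people would match two motile, post-exponential cultures. However, ΔicmS cells degrade the coupling protein DotL on entering stationary phase, so even adaptor-independent effectors can look dependent. Dot/Icm already works in growing cells. Add IPTG in early exponential phase, induce for about 2.5 hours, and collect both strains in late exponential phase, while density is climbing and a blot shows undiminished DotL in the mutant. Include CyaA-RalF, which both strains should export about equally. If the mutant exports less despite equal expression, collect earlier.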